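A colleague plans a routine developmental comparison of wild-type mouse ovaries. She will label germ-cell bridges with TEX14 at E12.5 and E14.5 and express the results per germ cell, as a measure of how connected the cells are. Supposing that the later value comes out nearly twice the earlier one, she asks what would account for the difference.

She should expect a rise of about that size. TEX14 is present on roughly half of RacGAP-positive rings at the earlier age and roughly 90% at the later one. RacGAP rings per germ cell do not rise across the interval, so the trend depends on which protein is counted.

Why the early rings lack TEX14 is still an open question. They may be young bridges that recruit it later, an idea consistent with its patchy early staining. Alternatively, they may be midbodies, which briefly join dividing cells and disappear when mitosis stops. The first would make her rise a sign of maturation, while the second would allow a real gain in durable links.

I recommend staining for RacGAP, TEX14 and VASA together and tallying each kind of ring between germ cells separately. This will reveal the mismatch without identifying its cause, and neither tally has been validated against connectivity itself. She should use the term "RacGAP-only rings," publish both counts per germ cell with the TEX14-positive share, and remove the connectivity claim.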